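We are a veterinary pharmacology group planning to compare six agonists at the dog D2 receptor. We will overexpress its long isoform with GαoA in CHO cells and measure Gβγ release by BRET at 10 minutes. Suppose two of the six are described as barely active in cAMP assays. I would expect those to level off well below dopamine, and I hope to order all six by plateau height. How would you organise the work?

I would pencil in near-full curves, even for those two. In HEK293 cells overexpressing D2L and GαoA, very weak agonists can rise to dopamine's maximum, including compounds described as inactive in cAMP assays. For a dog receptor in CHO cells, treat that as an expectation to verify, particularly as labs already differ in what they see.

1. Build a companion arrestin recruitment assay. An HEK293 recipe to adapt is 0.25 µg D2L-NLuc, 2 µg GRK2 and 5.5 µg YFP-β-arrestin2 for each 10 cm dish, substituting your dog receptor. In HEK293 cells, about two thirds of the signal can depend on that extra GRK2.
2. Before using your six compounds, run vehicle, dopamine and aripiprazole, a weak partial D2 agonist, with both drugs reaching about 10 µM. Read both assays at 10 minutes. This is the step that decides how everything else is interpreted.
3. Subtract vehicle and express aripiprazole's fitted maximum as a percentage of dopamine's in each assay. An assay that gives them the same height cannot order your agonists by height. If aripiprazole is plainly partial at GαoA, you can use the lower plateaus there, but compounds tied with dopamine may still differ in efficacy.
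4. Collect complete curves for all six, with dopamine on every plate. Report the GαoA potencies, which can differ greatly even when the tops coincide, but do not substitute them for efficacy, as potency also reflects affinity.
5. Compare the arrestin maxima. In the HEK293 system they run from roughly a tenth of dopamine's response to all of it, so look for a similar spread in yours. A compound that is full at GαoA and low here has not thereby been shown to be biased.

Provided arrestin recruitment separates aripiprazole from dopamine in your cells, use its plateaus to order the six.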